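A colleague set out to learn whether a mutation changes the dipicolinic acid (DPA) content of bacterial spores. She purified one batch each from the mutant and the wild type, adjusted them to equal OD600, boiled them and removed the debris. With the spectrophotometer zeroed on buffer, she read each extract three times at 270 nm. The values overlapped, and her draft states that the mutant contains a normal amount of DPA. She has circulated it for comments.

The conclusion needs a measurement of what each batch gives without boiling. Many cell components absorb at 270 nm, and two strains need not carry equal amounts. A mutant with negligible DPA can start with high absorbance, gain almost nothing on heating and still finish level with the wild type. Reading that extract three times cannot reveal the error.

I recommend repeating the work as follows.

1. Grow about three independent batches per strain. Count spores per OD600 unit, because losing DPA can change how they scatter light.
2. Take two 1 ml portions from every batch, each with about 2 × 10^7 spores. Boil one for an hour while the other sits at 37°C. This pairing is the essential change, and controls cannot be shared because background differs among batches.
3. Spin out the spores and tabulate boiled A270, unboiled A270 and the first minus the second.
4. Test every supernatant for DPA itself. Put 10 µl into 115 µl of Tris-buffered saline containing 800 µM terbium chloride, alongside a well lacking terbium. After 15 minutes, measure 545 nm emission under 270 nm excitation, and subtract the terbium-free value.
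5. Calibrate with DPA in the same buffer, avoiding phosphate, which can weaken the signal. Within the linear range, multiply the boiled-minus-unboiled concentration by extract volume and divide by spore number to obtain DPA per spore.
6. Add a known amount of DPA to the extracts. If it is recovered, let fluorescence settle any disagreement with absorbance.

Strong terbium fluorescence in the unboiled portion would suggest that the spores leak or germinate prematurely, which absorbance alone cannot distinguish from interference.

The mutant may yet prove normal. Evidence for this background is limited to DPA-less *Clostridium difficile* mutants, and its source is unidentified. Until these checks are done, the draft should describe DPA content as unresolved.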